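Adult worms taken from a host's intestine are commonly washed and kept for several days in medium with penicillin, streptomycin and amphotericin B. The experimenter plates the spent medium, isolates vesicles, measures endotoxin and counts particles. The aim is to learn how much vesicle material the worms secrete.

Follow a mycoplasma cell arriving on a worm. It can persist through washing, lacks penicillin's target, often tolerates streptomycin and survives the antifungal. It escapes routine plating, carries no endotoxin and separates with vesicles. Hence:

Counted particles = worm vesicles + mycoplasma + other objects.

Counting cannot separate these terms, so suppress the second during culture. Add ciprofloxacin at 10 µg/mL while washing and 5 µg/mL throughout incubation. Because suppression can fail, require negative mycoplasma PCR and plating for each daily harvest. Evidence for these doses is narrow, so check contamination, motility and vesicle activity against ciprofloxacin-free cultures.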